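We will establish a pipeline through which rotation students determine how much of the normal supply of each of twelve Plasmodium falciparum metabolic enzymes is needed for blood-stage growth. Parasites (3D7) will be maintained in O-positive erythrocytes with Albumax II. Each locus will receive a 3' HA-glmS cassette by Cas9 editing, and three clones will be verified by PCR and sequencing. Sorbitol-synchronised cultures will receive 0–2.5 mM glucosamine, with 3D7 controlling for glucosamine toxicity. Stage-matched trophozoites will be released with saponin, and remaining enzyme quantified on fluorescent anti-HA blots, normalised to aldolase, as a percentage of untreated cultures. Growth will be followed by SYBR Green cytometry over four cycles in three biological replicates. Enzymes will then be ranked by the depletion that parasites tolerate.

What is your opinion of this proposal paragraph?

The quantity this paragraph promises is a fraction of normal enzyme supply, so I want to trace whether the measurements deliver it. Glucosamine can impair parasite growth, but the dose range is reasonable and treated 3D7 will reveal toxicity. Stage matching deals with expression changing through the cycle, saponin removes most host cytosol, and fluorescent blots suit quantification. Aldolase is a sensible reference unless it is itself a target. Four cycles should allow existing protein to dilute and most delayed defects to emerge. Albumax medium may influence which enzymes matter, but that simply defines the conditions of the result.

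The denominator is harder for me to accept. Untreated cultures are already edited parasites, and they need not contain a normal amount of enzyme. Inserting the cassette alters the transcript's 3' end, the HA tag can change protein stability, and the ribozyme may cleave somewhat without added glucosamine, since parasites make their own glucosamine-6-phosphate. These effects are likely to differ among the twelve loci.

As a rough illustration, suppose two lines both begin to struggle at half their untreated signal. If one started at the wild-type level and the other at thirty percent, their true thresholds are fifty and fifteen percent, yet the students would rank them equally. Normal growth without glucosamine would not reassure me, because an enzyme in large excess is exactly where such a loss stays hidden. All three clones would share the bias, and anti-HA blots cannot reveal it because parental 3D7 has no tag. An inactive ribozyme control would still carry the tag and insertion.

I would support the proposal with one change: measure each enzyme in the untreated tagged clones against stage-matched parental 3D7, and use that ratio to express every depletion as a percentage of wild type. Targeted mass spectrometry of shared peptides would avoid needing twelve antibodies. I cannot predict which loci will be affected, but I am confident that without this calibration the ranking risks confusing tagging effects with enzyme requirements.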